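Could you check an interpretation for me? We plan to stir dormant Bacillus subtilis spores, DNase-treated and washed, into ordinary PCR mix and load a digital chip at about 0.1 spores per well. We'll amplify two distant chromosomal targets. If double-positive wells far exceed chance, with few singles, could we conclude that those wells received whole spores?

Leftover DNA from sporulation is the obvious objection, but your DNase treatment and washes address it.

What made me pause is that the particles meet the chemistry while they still share one tube. Anything that bursts at that stage spreads its contents over many compartments. Gonococci can do this in alkaline PCR reagents, losing true double positives and adding singles, which is why they are loaded ahead of the mix.

For that to happen, though, the envelope has to give way in a mildly alkaline buffer before heating. A dormant endospore, with its coat and cortex, withstands far harsher treatment, so its chromosome stays inside throughout loading.

So yes, you can attribute the excess double positives to spores that arrived whole and yielded template on heating. Keep the premixing step, and apply the normal correction for chance coincidence.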